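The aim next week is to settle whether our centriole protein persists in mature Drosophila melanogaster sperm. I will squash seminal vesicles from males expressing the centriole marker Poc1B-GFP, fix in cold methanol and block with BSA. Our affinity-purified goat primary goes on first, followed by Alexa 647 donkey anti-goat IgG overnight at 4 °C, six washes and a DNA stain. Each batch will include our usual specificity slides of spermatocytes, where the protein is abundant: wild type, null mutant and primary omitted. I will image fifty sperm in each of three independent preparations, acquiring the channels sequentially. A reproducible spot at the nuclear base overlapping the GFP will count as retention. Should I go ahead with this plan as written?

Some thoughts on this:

A far-red spot beside the sperm nucleus tells me that Alexa 647 has probably accumulated there. Could it instead be GFP leaking between channels? The spectra are widely separated and acquisition is sequential, so that is very unlikely. Could the overlap be accidental? Scattered background would not repeatedly land on one tiny structure across 150 sperm and three preparations.

So a reproducible spot would mean that the secondary antibody really binds there. But what is holding it? It could be goat primary on the intended protein, primary on something else, or the sperm structure itself. The null and primary-omitted slides are supposed to distinguish these possibilities, yet they contain spermatocytes. Can those stand in for mature sperm? During spermiogenesis, the centrioles are remodeled, the nucleus is repackaged with very basic proteins, and most cytoplasm is discarded. The nuclear base thus presents a compact binding surface that spermatocytes do not have. An overnight secondary incubation gives any off-target binding ample time to develop, and the resulting spot could overlap Poc1B-GFP in every cell.

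Would BSA, six washes and affinity purification prevent that? Blocking and washing reduce weak, general sticking, but can leave tighter binding intact. Purifying the primary does nothing about the secondary, and does not remove antibodies that recognize a similar epitope elsewhere. Moreover, background that looks negligible beside abundant spermatocyte protein could account for the whole signal in sperm. I cannot say that this artifact will occur, but I am sure the present controls could miss it.

I would not run the plan unchanged, because it risks a convincing false positive. Add two mature sperm controls, processed and imaged identically to the test slides: Poc1B-GFP sperm with primary omitted, and fully stained null sperm, substituting germline-depleted sperm if the null makes none. Count the spot as retention only if it disappears without primary and is lost or clearly reduced when the protein is removed.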